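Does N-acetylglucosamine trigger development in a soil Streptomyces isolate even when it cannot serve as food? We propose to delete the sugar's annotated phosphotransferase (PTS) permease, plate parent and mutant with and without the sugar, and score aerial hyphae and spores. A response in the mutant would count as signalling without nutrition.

A developmental response can reflect signalling, nutrition and inhibition. Isolating the first requires excluding the other two.

Nutrition depends on uptake summed over every entry route, followed by catabolism. Deleting a permease therefore abolishes it only if no adequate route remains. E. coli PBIO729, for example, still grows on 1% L-sorbose without its transporter genes sorAM. Other PTSs could be admitting the sugar, or the leftover subunits could be borrowing another system's membrane components.

An irreplaceable enzyme is needed however the sugar enters. Deleting the reductase gene sorE stops sorbose use in PBIO729, but also makes sorbose inhibitory. It follows that your mutant needs testing in both directions.

Grow parent and mutant for about 72 hours in minimal medium with the working concentration of N-acetylglucosamine, with glucose, and without carbon. In broth, calculate R = area under the biomass curve with sugar / area without. R clearly above one indicates feeding, and R clearly below one shows inhibition, which calls for trying a lower dose and reporting any sensitivity that remains.

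Keep the permease mutant if it shows no use. Otherwise, try deleting the earliest pathway-specific enzyme without an apparent substitute, in frame, then retest and complement before scoring spores.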